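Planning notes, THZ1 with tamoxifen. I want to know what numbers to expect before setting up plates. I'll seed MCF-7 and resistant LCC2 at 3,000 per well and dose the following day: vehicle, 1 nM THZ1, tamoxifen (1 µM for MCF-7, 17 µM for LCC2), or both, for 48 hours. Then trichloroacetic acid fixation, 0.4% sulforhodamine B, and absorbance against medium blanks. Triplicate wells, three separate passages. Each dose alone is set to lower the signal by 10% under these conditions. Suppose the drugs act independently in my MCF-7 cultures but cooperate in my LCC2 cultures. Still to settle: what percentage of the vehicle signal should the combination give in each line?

If each drug leaves 90% of the signal and they act independently, I multiply the surviving fractions, giving 0.9 × 0.9 = 0.81. That assumes the stain stays proportional to biomass and neither drug runs short.

Could the wells saturate? With roughly 24–40 hours per doubling, 3,000 cells become about 10,000–24,000 over the three days. A 96-well plate holds roughly 30,000–50,000 at confluence, so the controls should still be growing, and their staining should be within the usual working range. Compression would need considerably denser wells.

Could the cells use up THZ1, since it binds covalently? At 1 nM in an assumed 100 µl, I have about 60 billion molecules, or millions per cell, against a rough 100,000 copies of CDK7. Target binding won't exhaust it. Serum binding and decay may reduce exposure to either drug, but those losses are already built into doses that give 10% inhibition under these conditions.

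I also wonder whether 17 µM tamoxifen sits on a steep part of its curve, where it has effects beyond the oestrogen receptor. That could let modest sensitisation cause a large drop in LCC2. It leaves the independence benchmark unchanged, but means I can't calculate the size of cooperation from the single doses.

I expect about 81% of the blank-corrected vehicle signal in MCF-7, and less than 81% in LCC2. How far below has to be measured, and I would compare each run with the product of its own single-drug fractions.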